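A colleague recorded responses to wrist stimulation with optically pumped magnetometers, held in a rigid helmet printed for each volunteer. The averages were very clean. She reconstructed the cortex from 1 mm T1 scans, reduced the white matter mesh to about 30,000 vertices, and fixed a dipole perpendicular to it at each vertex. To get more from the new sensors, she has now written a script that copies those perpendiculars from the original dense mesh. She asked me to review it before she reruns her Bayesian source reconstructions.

Point each dipole from its white vertex w to the corresponding pial vertex p, using the link vector (p − w)/‖p − w‖. This typically turns it about 25° from the white-surface normal, enough for clean MEG data to register. Her script will turn it only about 10°, as would averaging normals over patches, and errors below roughly 15° are hard to detect. She should expect no better fit from either refinement. Both describe a single boundary, which cortical columns may cross obliquely.

I would revise the analysis as follows.

1. Start from white and pial meshes whose vertices correspond one to one.
2. Reduce one by removing vertices, retain the same vertices in the other, and copy the triangles. Reducing them separately breaks the pairing.
3. Keep sources at the white vertices, assign the link vectors, and recompute the lead fields.
4. With signs made consistent, compute atan2(‖a × b‖, a · b) between candidate directions a and b at every vertex. A mean under about 15° promises little.
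5. Calibrate that figure for her helmet. Simulate patches at her signal-to-noise ratio, invert with orientations rotated in steps of about 7°, and find where free energy drops 3 below the true model's. Matching the noise matters more than matching co-registration error.
6. Invert the same recordings under each candidate and subtract the free energy of her original model. Count differences above 3 and below −3 separately, then compare orientation methods, and source surfaces if she varies them, by random-effects family inference. Inspect the peaks, which can shift by around a centimeter.

Support for this approach is limited and comes from an empirical Bayesian beamformer, so her own comparison matters. Better fit does not prove the true column direction. If a volunteer's anatomy is unreliable, she should consider loose orientation constraints.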